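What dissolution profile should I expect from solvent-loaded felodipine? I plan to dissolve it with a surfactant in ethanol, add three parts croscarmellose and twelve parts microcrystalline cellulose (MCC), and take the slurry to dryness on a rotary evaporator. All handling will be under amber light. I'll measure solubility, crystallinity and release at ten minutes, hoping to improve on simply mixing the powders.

Most people would warn you about photodegradation, but your lighting already addresses that. The harder thing to predict comes from evaporating a solution onto carrier and diluent at once. Every solid in the flask becomes a surface for deposition. That may spread a solute thinly and help it dissolve, or it may leave aggregates that give it up slowly.

Your diluent, MCC, outweighs the swelling carrier four to one, so it could govern the profile. I can't give you a direction for felodipine. Drying with MCC can beat a dry blend, as with cannabidiol on MCC and silica, or lose to it, as with ezetimibe, and results vary among labs for unknown reasons. A slow batch could therefore persuade you to abandon solvent loading unnecessarily. High solubility and low crystallinity won't guarantee a fast one.

Begin with croscarmellose as the only solid in the flask. Finish drying at 40 °C for a day, collect the 0.3–0.85 mm fraction, and mix in dry MCC afterwards. Holding the MCC back can roughly double ezetimibe's early release, which makes it worth trying here. Then make your planned version with the same amounts and sieve fraction, prepare a dry blend too, and rank all three by the amount dissolved at ten minutes.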